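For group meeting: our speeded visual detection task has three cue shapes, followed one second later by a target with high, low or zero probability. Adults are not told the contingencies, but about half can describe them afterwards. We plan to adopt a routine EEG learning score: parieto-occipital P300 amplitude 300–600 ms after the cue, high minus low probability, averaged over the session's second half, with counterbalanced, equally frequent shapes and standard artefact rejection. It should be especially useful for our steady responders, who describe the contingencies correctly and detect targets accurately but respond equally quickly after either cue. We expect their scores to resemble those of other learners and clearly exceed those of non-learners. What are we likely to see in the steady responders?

The proposal assumes that knowing what a cue predicts is enough to produce a P300 difference, so the issue is what else could determine that difference. Shapes evoke their own visual responses, and rarity enlarges the P300, but counterbalancing and equal frequencies deal with both. Targets and button presses are commoner after the high-probability cue, but they come at least 400 ms after the window closes. Artefact rejection and using half the session cost trials, which adds noise to a mean amplitude without itself shrinking it.

The cue, however, does more than convey a probability. In a speeded task, it also tells participants when to attend and prepare a response. The P300 depends strongly on a stimulus's relevance to what the person is doing, so much of the high-minus-low difference may reflect putting the cue to use, although findings on this are mixed across laboratories. Preparation also produces a slow negativity that can overlap the window, making the score sensitive to strategy in a second way.

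In most learners, knowledge and use go together, but the steady responders are selected precisely because the two seem to have separated. They can detect targets accurately by simply waiting for them, and describing the contingencies afterwards does not require acting on them during each trial. They might anticipate normally while responding at their speed limit, or register the predictive cue as significant without preparing. Either could preserve the P300 effect, but nothing stated favours these over the simpler reading that they treat both cues alike.

I would therefore expect their scores to fall below those of other learners, possibly overlapping those of non-learners, although the size of the shortfall is uncertain. A low score would then mislabel people who have demonstrably learned. I recommend treating it as a provisional index of cue use, and analysing steady responders separately before adopting it as a routine learning score.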